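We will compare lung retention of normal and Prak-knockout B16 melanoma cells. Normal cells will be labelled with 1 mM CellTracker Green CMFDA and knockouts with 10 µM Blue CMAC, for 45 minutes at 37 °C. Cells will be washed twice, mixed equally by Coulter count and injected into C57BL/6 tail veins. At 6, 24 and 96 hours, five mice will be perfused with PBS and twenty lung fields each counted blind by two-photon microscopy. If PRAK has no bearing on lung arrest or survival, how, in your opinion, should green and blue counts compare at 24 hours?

Injecting both populations together gives them the same circulation, perfusion and imaging fields, so equal counts would be expected provided that labelling leaves them equally fit.

That condition is doubtful here. CMFDA is normally used at roughly 0.5–25 µM, so 1 mM is about forty times the top of its working range and a hundred times the CMAC concentration, which is ordinary. Its chloromethyl group reacts with glutathione and protein thiols, and such heavy loading is likely to deplete antioxidant defences and damage proteins. If made from a typical 10 mM stock, the labelling solution would also contain 10% DMSO. Washing cannot remove dye that has already reacted, and a Coulter counter will include injured cells, so equal counts need not mean equal viable inputs.

Damaged cells can still lodge in lung capillaries, but they are less likely to survive the mechanical and oxidative stress of the following day. This handicap falls entirely on the normal cells, and neither blinding nor additional fields will remove it. Check whether 1 mM is a transcription error, titrate CMFDA into the low micromolar range, confirm viability and replating efficiency, and swap the dyes between genotypes.

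As written, I would expect green cells to be fewer than blue at 24 hours, possibly by a wide margin, falsely suggesting that losing PRAK improves lung retention.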